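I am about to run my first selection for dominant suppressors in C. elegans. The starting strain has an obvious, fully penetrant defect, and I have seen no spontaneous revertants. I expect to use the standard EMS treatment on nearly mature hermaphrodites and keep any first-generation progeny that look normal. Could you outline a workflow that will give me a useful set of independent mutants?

Your selection is sound, but the parents should be much younger. EMS damage may take several rounds of replication to become a mutation. With nearly mature parents, this can happen inside the offspring, leaving suppressed animals that are probably mosaic and do not breed true.

1. Synchronize by bleaching and hatching overnight without food.
2. Feed the larvae and apply EMS at L2, typically after 16–24 hours at 20°C, or later for a slow strain. Mutations can then become fixed in the growing germline. Early exposure can reduce broods somewhat, but jackpots are generally small.
3. Set up many plates and revisit them throughout the brood. Pick several candidates from each positive plate, counting them as one independent event.
4. Retain candidates whose F2 are about three-quarters suppressed, or entirely suppressed.
5. Work out the share of fertile candidates that transmit, and treat earlier if it is poor.

Adults are clearly a bad choice, but finer distinctions among stages rest on little evidence. To test them, compare independent heritable lines per treated parent.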